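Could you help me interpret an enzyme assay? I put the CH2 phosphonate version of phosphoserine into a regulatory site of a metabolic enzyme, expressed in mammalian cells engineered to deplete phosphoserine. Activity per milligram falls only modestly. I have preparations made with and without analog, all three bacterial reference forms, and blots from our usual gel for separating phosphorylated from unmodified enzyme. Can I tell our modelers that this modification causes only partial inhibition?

Not yet, because fully inhibited enzyme mixed with unmodified enzyme would look the same. Even with generous feeding, half your protein may lack the analog.

Measure that proportion on a fresh, deliberately short Phos-tag run. Your existing blots may mislead, since conditions that resolve phosphoserine from serine can spread the analog into a haze. Look for it well above both forms, even though pKa reasoning would put it between them. That expectation has little testing across proteins, so include your references.

Begin with an 8% gel, 25 mA and 100–120 minutes. Let serine and phosphoserine overlap, and cut the time if the analog smears. Transfer the full resolving gel, including a wild-type lane to reveal native phosphorylation. Using the high band that depends on feeding and aligns with the analog reference, calculate f = upper / (upper + lower).

If activities add independently, the modified enzyme's activity is [measured activity − (1 − f) × unmodified activity] / f. Confirm the residues by tandem mass spectrometry first, because the remainder may include a glutamine variant with its own activity.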